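Gel filtration is meant to reveal whether two proteins travel as a complex. Yet when opposite charges hold them together, buffer salt weakens the attraction while the column dilutes and separates them. Real partners can emerge apart, as though they never bound.

Likewise, microbiologists add EDTA to help a fluorescent protein reach bacterial walls. Some species then stop being labelled, possibly because surface binding sites or necessary metal ions are removed. In both cases, the procedure abolishes the thing being sought, and the absence is attributed to nature.

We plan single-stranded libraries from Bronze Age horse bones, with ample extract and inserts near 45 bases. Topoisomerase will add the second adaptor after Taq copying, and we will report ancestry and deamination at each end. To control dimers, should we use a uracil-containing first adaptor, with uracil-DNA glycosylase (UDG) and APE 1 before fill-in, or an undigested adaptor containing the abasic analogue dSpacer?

The first route requires the measured feature to survive a destructive step. Since reagents act on whatever is susceptible, such routes tend to undercount. The counterpart of the protein contact or bacterial binding site is deaminated cytosine, which is the very base that UDG excises. Taq's copy offers no guarantee, because it is completed only after digestion.

The analogies predict loss, but not its unexplained distribution: the 3′ C-to-T rise essentially disappears and the 5′ rise stays. Yield and mapping rate give no warning, so the report would understate the horses' damage.

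A column buffer can be made gentler, but UDG cannot be told which uracils to spare. Choose the second route, which keeps both signals. Use a short, HPLC-purified, 5′-phosphorylated adaptor with dSpacer near its 5′ end, and neither enzyme. Fill in at 72°C for five minutes before denaturing, then amplify with a uracil-tolerant polymerase. Check a blank and serial dilutions, since dimers escape dSpacer more readily when DNA is very scarce.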